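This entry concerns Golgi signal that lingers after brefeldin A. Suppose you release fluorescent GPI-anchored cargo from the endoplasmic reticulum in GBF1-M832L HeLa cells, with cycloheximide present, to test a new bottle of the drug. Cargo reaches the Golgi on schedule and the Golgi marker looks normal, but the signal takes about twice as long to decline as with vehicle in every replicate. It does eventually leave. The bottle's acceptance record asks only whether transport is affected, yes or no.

Record yes, because a clear delay answers that question. Continued export is no sign of a faulty bottle. In GBF1-M832L HeLa cells, whose Golgi resists collapse by brefeldin A, the drug roughly doubles the exit time of GPI-anchored cargo while microtubules are intact.

More work is needed when a weak or absent delay is going to be used as evidence that a sorting factor contributes little. In these same cells, brefeldin A stops exit for at least two hours once nocodazole has removed microtubules, so intact cells understate the dependence on its targets, BIG1/2. A claim about how dispensable those proteins are would require measurements with and without nocodazole.

Your acceptance record makes no such claim. You already have a reproducible effect, and punctual arrival rules out slow delivery as its explanation. No result in cells lacking microtubules could turn that yes into a no.

Calculate the half-time from peak Golgi fluorescence for the drug and vehicle samples, enter both values with the lot number, and accept the bottle.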